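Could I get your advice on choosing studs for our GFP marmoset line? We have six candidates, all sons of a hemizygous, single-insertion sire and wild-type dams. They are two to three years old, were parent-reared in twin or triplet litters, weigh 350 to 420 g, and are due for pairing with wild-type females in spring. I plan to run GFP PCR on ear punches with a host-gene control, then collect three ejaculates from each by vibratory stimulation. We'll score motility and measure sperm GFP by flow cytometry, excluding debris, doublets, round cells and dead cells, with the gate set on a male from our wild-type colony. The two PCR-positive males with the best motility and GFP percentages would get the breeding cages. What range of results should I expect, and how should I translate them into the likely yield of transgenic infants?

Expect about three of the six to be true carriers, with roughly an 11% chance of fewer than two. Each carrier should transmit GFP to half his offspring, assuming it does not impair sperm or embryo survival. With the same single insertion, they have little genetic reason to differ.

Their sperm fluorescence, however, could range from almost zero to nearly 100%. Developing spermatids share RNA and protein through cytoplasmic bridges, so sperm without the transgene can glow. They then discard most of their cytoplasm, so sperm with it may retain too little GFP to clear your gate. I cannot predict which effect will dominate with your promoter, but ranking on fluorescence risks favoring retained cytoplasm, a sign of poor maturation. Your exclusions handle debris and round cells, and three ejaculates should reasonably cover variation in motility, but neither makes fluorescence a measure of inheritance.

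The ear PCR carries a separate risk. Marmoset littermates exchange blood stem cells in the womb, so a noncarrier can have leukocytes from a transgenic twin. Even a few in an ear punch could give a convincing band, which the host-gene control would not expose. If all the sperm samples are dim, that male could take one of your two cages and go through successive five-month pregnancies with his mate without siring a carrier. Germline chimerism is much less certain, but testing sperm DNA would cover it too.

I would replace the fluorescence ranking with digital PCR on sperm purified of somatic cells, measuring GFP against a single-copy autosomal gene. Expect about 0.5 copies per haploid genome from carriers and near zero from blood-only chimeras, and pair the two males near 0.5 with the best motility. That ratio approximates the transgenic fraction of infants, so budget for one per twin litter on average, with a quarter of twin litters containing none.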